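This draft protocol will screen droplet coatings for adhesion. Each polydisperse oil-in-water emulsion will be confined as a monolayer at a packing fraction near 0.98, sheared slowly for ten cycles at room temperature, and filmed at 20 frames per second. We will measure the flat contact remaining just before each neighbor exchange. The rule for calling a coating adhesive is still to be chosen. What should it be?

Any such rule needs a baseline, and the tempting one assumes that slow deformation carries each contact smoothly to zero. Local motion can be abrupt even under slow loading, so a zero baseline could make every coating look sticky.

In these emulsions, even non-adhesive contacts can be about one junction width long in one frame and gone in the next. The reason is unknown, but a finite length clearly cannot diagnose adhesion. Add these steps:

1. Include a non-adhesive control with matching sizes and packing.
2. Measure packing fraction at the equatorial plane in every movie, since some adhesive mixtures compact during cycling.
3. Record flat length and junction width at the onset of rapid collapse over many events, varying frame rate and shear rate.
4. Compare each coating with the measured control, expecting a baseline near one junction width, and confirm any difference with an independent adhesion measurement, such as static contact angles.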